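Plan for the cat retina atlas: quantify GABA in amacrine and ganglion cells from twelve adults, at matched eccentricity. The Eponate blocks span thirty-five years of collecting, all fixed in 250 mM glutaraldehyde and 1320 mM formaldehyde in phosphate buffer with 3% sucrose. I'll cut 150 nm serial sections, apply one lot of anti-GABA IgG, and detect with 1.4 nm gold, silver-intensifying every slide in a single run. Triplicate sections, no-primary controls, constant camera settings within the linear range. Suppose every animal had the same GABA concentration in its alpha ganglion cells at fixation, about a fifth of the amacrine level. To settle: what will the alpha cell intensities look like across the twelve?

The thirty-five-year spread is the first thing to weigh, since older blocks would stain weakly if GABA escaped or its epitope decayed. But glutaraldehyde couples GABA covalently to protein, and that conjugate sits in dry, cured epoxy, where diffusion and hydrolysis are negligible. Losing even 20% would need about 0.6% a year throughout the block. Oxidation mainly affects the exterior, and you will be labelling freshly cut interior surfaces.

Capture at fixation is a faster race, because free GABA can leak before it is trapped. However, 250 mM glutaraldehyde is roughly 25 to 250 times a plausible amacrine concentration of 1–10 mM, and it crosses a retina about 0.2 mm thick within minutes. Formaldehyde, at a fivefold molar excess, competes for amines, but largely reversibly and in the same ratio in every animal. Incomplete capture should therefore scale all twelve similarly.

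Silver growth can saturate, which would compress the strongest signals first. Alpha cells, at roughly 0.2–2 mM, should lie above background and below that ceiling, and one run gives them all the same development. IgG labels essentially the resin surface, so small thickness differences matter little.

I expect similar alpha cell intensities in all twelve, clearly above the no-primary controls and weaker than the amacrine cells, with modest scatter and no appreciable trend with block age. The ratio need not read exactly one fifth, because pixel intensity is not linear in concentration, so use optical density and conjugate standards if you need that number. The plan can go ahead.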